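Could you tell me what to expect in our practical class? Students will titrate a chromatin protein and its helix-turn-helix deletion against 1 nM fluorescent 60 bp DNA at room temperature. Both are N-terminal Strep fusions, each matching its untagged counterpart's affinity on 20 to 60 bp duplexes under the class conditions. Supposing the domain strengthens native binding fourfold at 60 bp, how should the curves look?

You're predicting a fusion's behaviour from a native protein's, and an attachment can disturb a shortened molecule that has few contacts to spare. Even a small detection tag can inactivate an apparently functional peptide left by an early stop codon. With DNA binders, an identical tag can leave the whole protein working but weaken the deletion, probably by blocking a secondary surface, so that the domain looks required. Hence the usual need for untagged comparisons at several DNA lengths, as either variable can reverse the outcome.

That distortion requires at least one fusion to differ from its untagged form. Both of yours match, including the deletion, at the length you'll use.

Run the class with the fusions as they are. On a logarithmic concentration axis, expect the deletion's curve to lie to the right, reaching half-saturation at about four times the free protein concentration.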